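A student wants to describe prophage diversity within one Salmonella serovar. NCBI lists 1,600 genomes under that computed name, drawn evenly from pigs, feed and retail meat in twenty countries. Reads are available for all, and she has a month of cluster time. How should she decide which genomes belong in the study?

Narrow sampling is the usual concern, but these sources and countries give a broad spread. Less obviously, membership rests on a classification calculated elsewhere. When such assignments slip consistently in one direction, they admit a coherent block of outsiders that resembles a real subgroup. Here a related serovar's prophages could be credited to hers, exaggerating its diversity.

A stored serovar cannot stand in for a fresh call, even from the same program. For unknown reasons, roughly one SeqSero2 call in twenty can differ, chiefly toward one alternative, although she must measure her own rate.

She should run SeqSero2, bettercallsal and SISTR on every isolate, and set aside probable mixtures. For each conflicting group, she adds references and builds a tree of fliC, fljB or rfb, according to the antigen disputed. She then clusters the cgMLST allele profiles and, separately, gene content. A group is excluded when local calls, tree and clusters agree against its stored name, even if SISTR's cgMLST label retains that name, because that label merely identifies the nearest reference.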